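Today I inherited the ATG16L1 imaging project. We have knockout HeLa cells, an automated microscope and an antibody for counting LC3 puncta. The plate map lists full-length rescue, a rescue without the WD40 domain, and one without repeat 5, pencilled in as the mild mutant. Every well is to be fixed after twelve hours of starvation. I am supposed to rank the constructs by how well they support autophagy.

I should expect the "mild" mutant to rank last. Losing one repeat breaks a closed propeller and can leave almost no LC3 lipidation, while removing the entire domain leaves some. Even FIP200 binding can disappear with its site still present. Counting puncta will not change that biology, and since aggregates also make spots, I need knockout wells and a confirming LC3-II blot.

The fixation time worries me too. Cells without the domain may respond hours late yet look respectable by twelve. I will use stable lines with matched expression and fix plates at 0, 1, 3, 6 and 12 hours. At each time, I will subtract puncta per cell without bafilomycin from puncta with it. A slow mutant should eventually rise, whereas an inactive one should track the knockout.

Starved wells cannot reveal suppressed basal turnover, so I will also compare long-lived protein degradation directly between fed lines.

The evidence is narrow, and some groups find the domain largely dispensable. My ranking must wait for our own curves.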